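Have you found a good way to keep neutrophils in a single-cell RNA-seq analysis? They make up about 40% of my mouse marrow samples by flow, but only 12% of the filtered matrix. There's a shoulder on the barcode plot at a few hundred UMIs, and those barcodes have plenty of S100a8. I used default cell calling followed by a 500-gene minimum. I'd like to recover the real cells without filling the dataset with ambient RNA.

Yes, relax both cell calling and the gene cutoff, then judge the extra barcodes by cluster. That shoulder is very likely mature neutrophils, which contain little RNA and often have only a few hundred detected genes. S100a8 alone won't prove it, because it is also abundant in marrow ambient RNA.

1. Check where they disappear. If the shoulder barcodes were called as cells, lowering the gene minimum may be enough. Otherwise, return to the raw matrix.

2. Keep barcodes above roughly 100 to 200 UMIs and 100 genes, adjusting for each sample to stay above the empty droplet plateau. For 10x data, you can instead rerun Cell Ranger with --force-cells set just past the shoulder and introns included. EmptyDrops is a more conservative option, but can reject neutrophils because they resemble the background.

3. Cluster before filtering further. Real neutrophils should show a coherent progression from Elane and Mpo in precursors, through Camp, Ngp and Ltf, to Mmp8, Retnlg and Cxcr2. Don't require Ly6g, which is poorly detected.

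4. Compare each cluster with clearly empty barcodes. Discard those that match that profile, typically mixing granule, haemoglobin and lymphocyte transcripts with no enriched markers of their own.

5. Set final thresholds by cell type, starting around 150 to 200 genes for neutrophils and keeping 500 where it suits the others. Remove high-mitochondrial debris and run doublet detection per sample.

6. Correct ambient RNA cautiously. I'd use SoupX on the retained cells, since it leaves your cell calls intact. CellBender is useful for heavier background, but check that it hasn't classed the neutrophils as empty.

Don't tune the thresholds to reach 40%, because some neutrophils are lost during handling and capture. If little is recoverable, shorten the next preparation, add RNase inhibitor and avoid sorting, or use a fixed, probe-based assay. Revisit any existing treatment comparisons too, as your current filter probably biased them towards immature cells.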